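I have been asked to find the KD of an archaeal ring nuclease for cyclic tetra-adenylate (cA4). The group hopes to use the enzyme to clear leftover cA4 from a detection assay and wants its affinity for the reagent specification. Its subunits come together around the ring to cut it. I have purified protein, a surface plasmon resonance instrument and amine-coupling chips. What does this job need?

Above all, I need to vary how much enzyme goes on the chip, and get low enough that the KD stops changing. My instinct would be to load one surface heavily to see such a small ligand. But with the bacterial nuclease CalpL, dense amine coupling lets adjacent molecules assemble and cut cA4. A 1:1 fit treats the escaping products as dissociating ligand, and the affinity comes out some 50 times too weak. Whether my archaeal enzyme does this is an open question, but it also assembles to cut, so I will plan for a series.

I will order 2′F-cA4, which lacks the hydroxyl needed for cleavage, and use HPLC to make sure it survives incubation with my enzyme.

For the surfaces, I will activate with NHS/EDC and apply 1000, 500, 250, 125, 62.5 or 31.25 nM protein in pH 5 acetate. Each then gets a 7 min block with 1 M ethanolamine, pH 8.

I will run the two ligands separately in single-cycle mode at 30 μl/min, tripling through eight concentrations to 189 nM, with 120 s on and 600 s off. Then I will double-reference, fit 1:1 and plot KD against the level immobilised.

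The densest and sparsest surfaces can go first, since that pair tells me what I am dealing with. A shift in both ligands would send me after mass transport or avidity. With no shift in either, I can accept matching KDs, while a mismatch would mean testing for density-independent cleavage or altered binding of the analogue.

If this enzyme behaves like CalpL, I expect only the cA4 KD to drop on the sparse surface. I will then carry on through the dilutions until it holds steady, accept the small responses, and write that plateau value into the specification with the 2′F-cA4 KD beside it.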